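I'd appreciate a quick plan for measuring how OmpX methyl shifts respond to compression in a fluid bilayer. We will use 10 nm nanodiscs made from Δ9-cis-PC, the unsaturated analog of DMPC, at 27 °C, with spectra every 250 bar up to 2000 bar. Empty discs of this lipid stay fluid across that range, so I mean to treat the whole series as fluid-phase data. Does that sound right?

Yes, it does. Borrowing a phase from empty discs causes trouble in DMPC, where OmpX moves gelation up by about 600 bar and leaves a window in which loaded and empty discs are in different states. Your lipid is Δ9-cis-PC, which has no transition at 15–35 °C up to 2500 bar, whether or not OmpX is present. Your entire series sits inside those bounds. Equilibrate at 27 °C, collect the methyl spectra at your planned spacing, and analyze all the shifts as the protein's response to pressure in a fluid bilayer.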